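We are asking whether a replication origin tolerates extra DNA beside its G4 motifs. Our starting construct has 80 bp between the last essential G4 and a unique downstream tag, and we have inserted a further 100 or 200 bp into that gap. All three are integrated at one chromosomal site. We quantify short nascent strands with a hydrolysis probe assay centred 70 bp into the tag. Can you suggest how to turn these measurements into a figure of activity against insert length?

A quick plot could show the insertions weakening an origin whose strength has not changed. They push your assay from 150 bp to 250 and 350 bp beyond the G4, down the side of the nascent strand peak. Neither long strands nor a specific probe prevents this, and roughly half the signal could disappear through position alone.

Build the figure from readings taken 350 bp downstream of the last essential G4's 3′ end. Subtract each gap length from 350 to find the amplicon midpoint within the tag. That gives 270 bp for the starting construct, 170 bp for the smaller insertion and your existing 70 bp for the larger. Stay within about 20 bp.

Standardise each assay on the relevant line's genomic DNA, normalise to a strong native origin with copy number considered, and measure background about 5 kb away.

Because the expected loss is a weakly supported estimate, run all three assays on at least two clones per construct and overlay the distance profiles. Believe a reduction that persists at several equal distances, but withhold a single-assay ranking if the peak moves or spreads.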